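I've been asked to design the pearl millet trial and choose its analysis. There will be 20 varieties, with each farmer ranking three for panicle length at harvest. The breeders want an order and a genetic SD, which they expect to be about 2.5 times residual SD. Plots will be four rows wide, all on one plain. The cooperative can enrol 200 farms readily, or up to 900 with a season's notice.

What strikes me is how strong the signal is for a method that learns distances from noise. If chance never reverses a comparison, I know its direction and little about its size. The farther out a value lies, the wider its error, so any summary that favours well-determined values will be built mostly from the centre.

I would naturally fit Thurstonian means, derive quasi-variances q, and run REML weighted by 1/q. But the longest and shortest panicles will nearly always finish first and last, and their weights will approach zero. I could hand over a convincing order alongside an SD that is too small, and the breeders would underrate their material.

Two hundred farms gives 30 per variety. That's generally adequate for ratios under two, but at 2.5 I should expect underestimation and may need more than 100. Nine hundred gives 135, so I'll give the cooperative notice. Before fixing the number, I'll simulate 30, 100 and 135 farms per variety at ratios from two to four, passing the ranks through both stages and counting failures as well as bias. On the real data I'll look for exploding q at either end, even if the optimizer converges. If I see it, every variety stays in, and the breeders get only the order until we can add farms.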